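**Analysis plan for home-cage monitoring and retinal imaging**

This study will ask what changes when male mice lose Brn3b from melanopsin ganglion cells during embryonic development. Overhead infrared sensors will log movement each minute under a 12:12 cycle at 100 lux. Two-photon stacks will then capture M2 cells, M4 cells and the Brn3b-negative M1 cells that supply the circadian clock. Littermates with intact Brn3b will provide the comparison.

A quick report of normal cell counts and successful entrainment would wrongly declare the clock pathway spared. In this knockout, even the "negative" M1 cells shrink, and entrainment weakens without disappearing.

We will therefore count those cells and compare their soma and arbor sizes across genotypes at equivalent retinal positions. We will assess their Brn3b mRNA by in situ hybridization alongside verified knockout tissue, retaining them in the analysis whatever the signal. From each animal's sensor record, we will extract rhythm amplitude, light-phase activity, and onset timing and variability. These measures and M1 size will be the primary outcomes.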